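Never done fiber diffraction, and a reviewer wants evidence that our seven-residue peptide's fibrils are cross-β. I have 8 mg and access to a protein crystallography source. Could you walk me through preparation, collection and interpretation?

Dry a bundle of aligned fibrils into a stalk and shoot it like a crystal. Your 8 mg is enough for several attempts.

- Assemble 2 mg at about 10 mg/mL under your paper's conditions. If there's buffer or salt, pellet the fibrils and rinse briefly with water, because salt crystals give strong rings.
- Suspend 5 to 10 µL between two wax-tipped glass capillaries, 1 to 2 mm apart. Set up several and leave them overnight or longer in a covered dish. Choose the most birefringent stalk under crossed polarizers.
- Mount it perpendicular to the beam at room temperature, with the detector covering about 3 to 30 Å. Start with 1 to 5 minutes on a home source, or about a second with an attenuated synchrotron beam. Record an air blank and a calibrant.

Cross-β gives a sharp 4.7 to 4.8 Å arc on the meridian, along the fiber axis, and a broader equatorial reflection at roughly 8 to 12 Å from sheet stacking. Short peptides often give extra reflections, and tightly packed sheets can stack at 5 to 6 Å. If the 4.7 Å arc is missing, the strands may be packed obliquely, so look for off-meridian reflections and check for an infrared band near 1620 cm⁻¹. That band would support β-sheets, though it wouldn't establish cross-β. Show the 2D pattern with the fiber axis marked, plus profiles in both directions.

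If stalks won't form, dry a film and shoot it edge-on. Unoriented rings are consistent with cross-β but don't establish the perpendicular arrangement. Infrared on the wet fibrils will help show that drying didn't create the sheets.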